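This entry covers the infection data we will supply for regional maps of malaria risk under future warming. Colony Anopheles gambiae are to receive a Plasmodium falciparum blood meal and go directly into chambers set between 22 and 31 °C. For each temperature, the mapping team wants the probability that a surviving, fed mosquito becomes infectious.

1. Count oocysts at their expected peak in every chamber. This measures establishment, O.

2. Above 28 °C, always dissect salivary glands as well. In a laboratory pairing of these species, the proportion of oocyst-positive survivors that gain gland sporozoites slides from virtually all in mild conditions to about one in seven at a constant 30 °C. Midgut data alone would then exaggerate infectiousness there about sevenfold.

3. Sample 10–60 mosquitoes a day until gland prevalence is flat, with bigger samples and one-degree steps at the hot end, where the decline is steep. Early sporozoites are no reassurance, since heat speeds up those that succeed.

4. Fit both tissues jointly, modelling gland positives as binomial with probability O × C × F(t), assuming equal survival with and without infection. C is the proportion converting, and F(t) is the share of those positive by day t. This separates failure from timing.

5. Send the mappers O × C from our own strains, marked as constant-temperature values, because daily fluctuations could shift the decline.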